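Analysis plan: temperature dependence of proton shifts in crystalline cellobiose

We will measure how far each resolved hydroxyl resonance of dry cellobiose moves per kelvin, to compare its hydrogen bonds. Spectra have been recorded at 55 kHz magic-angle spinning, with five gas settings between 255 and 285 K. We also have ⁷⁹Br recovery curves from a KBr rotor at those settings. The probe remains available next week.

The temperature axis will be settled before any fitting. Near ambient temperature, KBr T1 and shift readings can differ by about 10 K, and T1 can exaggerate a span by half while tracking the gas settings. Our coefficients would then be a third too small. Laboratories differ on this, so we will test our probe.

1. At the original spinning rate, flows and settings, we will record both KBr observables.
2. We will solve T1 = 0.0145 + 5330/T² + 1.42×10⁷/T⁴ + 2.48×10⁹/T⁶, in seconds and kelvin, flagging readings above its 296 K limit.
3. Drift-corrected shifts in ppm will give T = T_ref − (δ − δ_ref)/0.025, anchored at a known temperature under slow spinning.
4. Sealed neat methanol will give T = 409.0 − 36.54Δ − 21.85Δ², where Δ is the peak separation in ppm (valid over 180–330 K).
5. We will compare absolute values and spans separately, adopting methanol if another span agrees within 1–2 K. Outliers will be reported without being averaged in.

If nothing agrees, we will give coefficients on every scale. These external standards will miss radiofrequency heating specific to cellobiose.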